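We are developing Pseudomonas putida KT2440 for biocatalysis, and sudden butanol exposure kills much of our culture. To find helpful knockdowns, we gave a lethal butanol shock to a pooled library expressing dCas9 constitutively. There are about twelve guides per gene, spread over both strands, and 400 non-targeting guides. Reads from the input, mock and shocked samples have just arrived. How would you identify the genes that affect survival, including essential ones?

Plan on two analyses, because your best information about ribosomal genes will probably come from guides usually dismissed as inactive. Strong guides against these genes are lost during ordinary growth. Template-strand guides lower expression slightly, giving partial loss-of-function cells that remain available for testing.

1. Label guides by the strand they pair with, and never average the classes together. Use only your non-targeting guides as the null.
2. Convert reads to frequencies, then calculate log2(mock/input) and log2(shocked/mock).
3. Score the shock response from coding-strand guides when at least two have reproducible mock counts. Where an essential gene's strong guides are gone, use its template-strand guides and mark the result.
4. Calculate Z = (gene mean − null mean)/null standard deviation, with Mann-Whitney tests corrected for multiple comparisons.
5. Display template-strand guides by functional class. Look for ribosomal guides rising together under shock while carrying a modest mock growth cost.

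That rise is a working prediction for butanol, extrapolated from antibiotics in another species. Cell wall or replication knockdowns may instead sensitize. Measure protection by colony counts in mild inducible knockdowns, preferably of genes last in their operons.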